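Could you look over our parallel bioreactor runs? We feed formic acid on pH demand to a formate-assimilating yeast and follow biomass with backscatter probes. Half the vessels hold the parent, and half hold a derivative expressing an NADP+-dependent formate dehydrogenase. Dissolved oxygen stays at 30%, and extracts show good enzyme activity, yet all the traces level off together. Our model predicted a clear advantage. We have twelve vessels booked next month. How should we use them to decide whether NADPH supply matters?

Divide the vessels among four conditions: parent and derivative, each with and without an antioxidant, using three independent clones per strain. Formate inhibits respiratory complex IV and generates reactive oxygen species (ROS), and extra NADPH may add enough damage to cancel its own benefit. Repeating your current runs cannot distinguish that from an unnecessary enzyme.

1. Start with 10 mg/L butylated hydroxytoluene, vortexed into medium from a 1,000-fold acetone stock. Give controls equal acetone, and reduce the dose if the parent suffers.

2. Passage repeatedly and run carbon-free flasks alongside, since reserves can fuel about two doublings.

3. From final biomass, calculate I = (treated derivative / treated parent) / (untreated derivative / untreated parent), with a confidence interval on the log scale. A hidden benefit requires I above one and the treated derivative ahead of the treated parent. Equal improvement means general stress relief.

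4. Stain separate samples for 30 minutes with 20 µM dichlorofluorescin diacetate for ROS (excitation/emission 485/535 nm) and 200 nM MitoTracker Red FM for active mitochondria (581/644 nm). Normalize to optical density, and use glycerol plus formate if cells are scarce. Look for higher ROS and lower mitochondrial signal in the derivative, both reversed by treatment.

5. Confirm any rescue by inducing the cells' own defenses with 10 µM menadione for six hours in preculture.

6. If it holds, keep the enzyme and overexpress cytosolic superoxide dismutase or glutathione reductase, choosing by growth and ROS. Retest the finished strain, because individually protective enzymes can raise ROS together. Measure dry weight per formate consumed before claiming better yield.

Persistently high ROS leaves the question open. If ROS was never elevated, or falls without better growth, examine in vivo flux, ATP supply and assimilation.

The evidence comes from one yeast lineage at low density, and other labs' results are mixed, so let your own vessels decide.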